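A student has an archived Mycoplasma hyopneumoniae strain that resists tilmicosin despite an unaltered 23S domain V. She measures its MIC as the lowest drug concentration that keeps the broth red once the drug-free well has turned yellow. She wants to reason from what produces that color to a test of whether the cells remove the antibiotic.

A quick test with reserpine at 20 µg/mL, borrowed from other mycoplasmas, could mistake growth inhibition for efflux. Yellowing requires acid, acid accumulates with growth, and that dose slows this species. Therefore, MIC without reserpine divided by MIC with it indicates efflux only when reserpine alone leaves growth unchanged.

Start at 5 µg/mL, which can meet that condition while lowering MICs several hundredfold. Evidence is narrow, so verify that color timing and four days of daily colony counts match solvent controls, reducing the dose otherwise. Reproducible ratios of at least four then support efflux.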